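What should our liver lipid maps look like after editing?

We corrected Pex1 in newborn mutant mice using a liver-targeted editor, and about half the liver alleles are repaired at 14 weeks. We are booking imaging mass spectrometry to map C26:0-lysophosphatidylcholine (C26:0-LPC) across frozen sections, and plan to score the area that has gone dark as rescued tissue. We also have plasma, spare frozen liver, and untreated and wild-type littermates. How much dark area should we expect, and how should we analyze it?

Predict C26:0-LPC separately from total C26:0, and expect treated sections to be about as bright overall as untreated ones. Scoring dark area could make a well-corrected liver look like a failure.

Imaging detects the intact lipid. A total fatty acid assay hydrolyzes the sample and adds up chains from all lipids, so it can approach normal while a minor species stays unchanged. LPC levels depend on phospholipid synthesis, remodeling, lysophospholipases, biliary clearance and possibly delivery from uncorrected tissues. Nobody knows which of these keeps it high, but changing the instrument does not change the pool.

Then proceed as follows.

1. Use spare liver from the imaged animals for total fatty acids and C27 bile acid intermediates, and base your efficacy claim on those.
2. Write a forecast for each by source. Dietary phytanic and pristanic acids should normalize in liver and plasma, as should the liver's own C27 intermediates. Total C26:0, mostly made within the body, should approach wild type in liver but fall only mildly in plasma, where total C26:1 responds better.
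3. Image all three groups together with an internal standard, and confirm the ion's identity by fragmentation.
4. For every marker that separates the controls, calculate (untreated − treated) / (untreated − wild type). Obtain confidence intervals by resampling animals, since pixels are not independent replicates.
5. Compare another dose or age if you can. A delayed response should grow with more correction or time.
6. Check bright sections against editing, histology and staining for the peroxisomal membrane protein ABCD3. If these and the responsive lipids recover, brightness does not show failure. If they remain abnormal too, suspect inadequate correction.

These expectations come from bulk measurements in one mouse model over about four months. Local differences remain possible, so compare your maps with adjacent stained sections. Whether the persistence is permanent or harmless is unknown.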